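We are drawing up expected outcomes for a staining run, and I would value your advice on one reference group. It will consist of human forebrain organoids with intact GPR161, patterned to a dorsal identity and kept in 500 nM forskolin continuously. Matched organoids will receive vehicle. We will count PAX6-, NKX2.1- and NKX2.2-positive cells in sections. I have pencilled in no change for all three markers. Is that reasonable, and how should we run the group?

Raising cAMP throughout the cell reduces ventral progenitors in human forebrain organoids that have been ventralised by GPR161 loss. Continuous forskolin does this, and so does prolonged lighting of strongly expressed cytosolic bPAC. In that mutant background, either one has to be counted as a dorsalising treatment, and calling it a negative control would mislead you.

Your reference organoids have intact GPR161 and are already dorsal. Continuous 500 nM forskolin does not shift these fate markers in such organoids, so your prediction is right.

Run the forskolin and vehicle groups side by side, with the same medium changes and fixation day. Stain them together, and express each marker count as a fraction of the cells scored in that organoid. Expect PAX6 to remain high and both ventral markers to remain low. Similar values in the two groups are the normal result here and give you no reason to suspect the drug or raise its concentration.

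Keep the group as designed, and enter no change for all three markers.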